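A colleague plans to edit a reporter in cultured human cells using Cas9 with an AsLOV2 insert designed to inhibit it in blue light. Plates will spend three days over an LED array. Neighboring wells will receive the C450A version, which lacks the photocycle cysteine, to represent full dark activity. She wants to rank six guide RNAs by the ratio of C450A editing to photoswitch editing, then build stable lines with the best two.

The ranking depends on C450A keeping its dark activity for three days, and the plan cannot show that it does. In *E. coli*, AraC with the same mutant insert switches off under 16 hours of continuous blue light at about 6 W/m². Cas9 in human cells may behave differently, but a similar loss would shrink her ratios and could get good guides discarded.

She should first transfect C450A and insert-free Cas9 with one guide, on duplicate plates. One plate gets the full three-day program at the intended intensity. The other sits beside it in foil, with room for gas exchange. She then compares lit and wrapped editing for each protein.

If only C450A changes, it fails as a light-insensitive control. That verdict holds whether the domain has reached its lit state, as seems most plausible for AraC, or lamp heat has contributed. If neither changes, she can keep it as an additional control.

I would approve the experiment with that pilot added, and rank the guides by the photoswitch's editing in wrapped plates divided by its editing in lit plates.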